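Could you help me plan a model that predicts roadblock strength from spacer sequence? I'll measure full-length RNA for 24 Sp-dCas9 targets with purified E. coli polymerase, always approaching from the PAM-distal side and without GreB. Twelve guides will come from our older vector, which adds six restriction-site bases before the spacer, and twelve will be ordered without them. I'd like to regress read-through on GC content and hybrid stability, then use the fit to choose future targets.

Make the guides' 5′ ends uniform before collecting data. An unpaired six-base tail increases PAM-distal read-through, so your regression could credit spacer sequence with differences that come from the vector. The effect is documented for a single tail and target, which gives you no basis for one correction across the panel.

1. Remake the twelve vector guides without the restriction-site bases.
2. Measure all 24 in replicate single-round reactions at matched occupancy and transcription time. Include no-dCas9 and PAM-proximal controls.
3. Normalize full-length RNA to each template's no-dCas9 yield.
4. Fit GC content and hybrid stability to these values, and assess predictions on held-out targets.

If you later need stronger blocks, add the reverse complement of a guide's first six or seven bases to its 5′ end. Where characterized, that reduces leakage from around 40% to around 10% without GreB. Verify it on the targets you select and keep those guides out of this fit. Train the model on the 24 unextended guides.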